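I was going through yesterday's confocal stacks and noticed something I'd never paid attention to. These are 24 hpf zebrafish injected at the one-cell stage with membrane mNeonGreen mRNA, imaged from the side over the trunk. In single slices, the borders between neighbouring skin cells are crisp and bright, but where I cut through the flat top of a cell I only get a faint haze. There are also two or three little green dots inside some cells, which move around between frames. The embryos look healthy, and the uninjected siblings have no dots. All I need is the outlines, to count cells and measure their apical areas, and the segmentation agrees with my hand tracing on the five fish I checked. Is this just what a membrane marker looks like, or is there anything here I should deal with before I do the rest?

Yes, this is just what a membrane marker looks like, and there is nothing to fix.

- The borders are bright because a confocal slice is thicker along the optical axis than its lateral resolution. At a border you collect light from two upright membranes through that whole depth, whereas the flat top contributes only one thin sheet.
- The moving dots are almost certainly endosomes or other transport vesicles carrying the label. Their absence from uninjected siblings fits, and two or three per cell in healthy embryos is unremarkable.

Your agreement with hand tracing on five fish is the check that matters, so carry on with the same settings. If a dot is ever picked up as a cell, a minimum size filter will remove it.

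For the measurements, keep to the outermost layer, the periderm, since the basal cells just beneath it can add a second set of outlines to a projection. Use the same stretch of trunk in each fish, ideally where it lies flat, because a cell tilted by 30 degrees looks about 13% smaller in projection. Leave cells cut by the image edge out of the area measurements, and treat each fish as one replicate when comparing groups.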